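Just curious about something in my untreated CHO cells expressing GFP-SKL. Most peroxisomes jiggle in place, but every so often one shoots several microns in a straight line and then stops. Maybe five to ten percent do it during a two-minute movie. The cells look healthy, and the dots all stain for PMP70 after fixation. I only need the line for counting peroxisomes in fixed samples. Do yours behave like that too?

That's normal behaviour for mammalian peroxisomes, including those in CHO cells. Most jiggle locally, while a small minority make fast, straight runs when kinesin or dynein motors carry them along microtubules. They stop when the motors disengage or the organelle gets caught on something. Five to ten percent in a two-minute movie is in the usual range.

With healthy cells and GFP dots that all stain for PMP70, the line sounds well suited to counting. Fixation stops the movement, so it won't affect your numbers. Just take z-stacks through the whole cell so that you catch the peroxisomes in the thicker region around the nucleus.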